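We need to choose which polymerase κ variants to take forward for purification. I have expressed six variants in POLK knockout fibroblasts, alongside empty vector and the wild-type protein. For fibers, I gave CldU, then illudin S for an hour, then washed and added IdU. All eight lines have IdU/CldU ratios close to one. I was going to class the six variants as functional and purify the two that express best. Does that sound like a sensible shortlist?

You cannot classify the variants yet, because the empty vector passes your test too. The likeliest problem is that IdU went on too early. Illudin S must be activated inside cells, and the replication defect takes hours after washout to emerge. Even a dead polymerase could look functional on your schedule.

Repeat with a three-hour wait. Pulse with 25 µM CldU for 30 minutes, wash, and apply 50 ng/ml drug for an hour. Wash again and return the dishes to plain growth medium for three hours. Only then add 250 µM IdU for 30 minutes, and collect after a cold PBS rinse.

Give up scoring connected pairs, as forks will have moved on. Calculate median IdU length over median CldU length for each line, checking that identically timed vehicle samples remain around one.

Start with just empty vector and wild type at zero, one and three hours, since the best delay is not firmly established. Use the shortest wait that clearly distinguishes them. Then judge each variant's rescue against those two controls and draw up your shortlist.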